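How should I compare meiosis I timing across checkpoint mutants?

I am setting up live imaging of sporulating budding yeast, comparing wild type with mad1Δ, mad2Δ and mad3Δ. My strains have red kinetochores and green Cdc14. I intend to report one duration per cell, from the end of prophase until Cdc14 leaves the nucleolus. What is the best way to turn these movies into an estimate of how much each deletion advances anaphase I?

Change your endpoint first. In mad1Δ and mad2Δ, Cdc14 frequently leaves the nucleolus while the kinetochores are still one cluster, so you could record anaphase before metaphase has begun. Wild type and mad3Δ keep the expected order, which makes the error depend on genotype. Bulk cohesin loss is the better endpoint.

Build all four strains with Rec8-GFP replacing the green Cdc14 tag, and mark three times:

1. Mark t0 when the dispersed kinetochores gather again.
2. Mark t1 when that cluster divides in two.
3. Mark t2 when most Rec8 abruptly disappears and stays gone. Some remains around centromeres until meiosis II.

Use pilot movies of every genotype to match your threshold to poleward separation, then apply one rule throughout.

Give t1 − t0 and t2 − t1 as well as the total. Cells lacking Mad1 or Mad2 reach metaphase I late but leave it quickly, and one number blends those effects. Finally, avoid attributing an effect to checkpoint loss if mad3Δ does not share it.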